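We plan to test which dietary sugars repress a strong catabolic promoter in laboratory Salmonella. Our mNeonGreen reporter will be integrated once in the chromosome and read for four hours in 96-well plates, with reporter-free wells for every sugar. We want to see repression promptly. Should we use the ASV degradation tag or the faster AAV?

Most people would worry about the media fluorescing differently, but your reporter-free wells cover that. My concern is that you're choosing from specifications established in another context, which tend to predict that context's behaviour rather than yours. An RNA demethylating editor shows the danger. Guide spacing copied from longer-reaching editors can leave it ineffective, perhaps because its isolated catalytic domain holds RNA weakly.

Here the specifications come largely from plasmid-borne GFP, and may overstate how much signal you can afford to lose. AAV can push a strong single-copy reporter down to background, probably by removing protein before it becomes fluorescent. You would then be unable to tell repressing sugars from the rest.

Choose ASV. mNeonGreen is unusually responsive to tags, so you should retain around 60% of the untagged signal and still get a half-life near an hour, which suits your window. The evidence from different labs is mixed, so run a pilot with an untagged strain at the same locus. Confirm that ASV stands clear of background, time its decay after blocking translation, and check its response to a known repressing sugar.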